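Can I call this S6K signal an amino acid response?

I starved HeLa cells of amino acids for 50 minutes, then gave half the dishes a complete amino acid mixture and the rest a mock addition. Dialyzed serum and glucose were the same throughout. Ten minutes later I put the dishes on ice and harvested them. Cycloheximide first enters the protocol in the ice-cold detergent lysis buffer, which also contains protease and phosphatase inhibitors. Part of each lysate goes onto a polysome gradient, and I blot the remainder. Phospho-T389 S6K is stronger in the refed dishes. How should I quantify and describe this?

Best answer:

The usual approach is to divide phospho-T389 by total S6K and credit the increase to amino acids, and that reading is flawed when living cells have been incubated with a translation inhibitor. Such cells accumulate unused amino acids, but they also stop replacing unstable proteins. One of these may be NPRL2, a subunit of the GATOR1 complex that holds mTORC1 down during starvation. Its half-life is about 15 minutes when tagged and overexpressed, although the native protein may last longer. Losing it could lift S6K phosphorylation independently of nutrients.

Your cells, however, first meet cycloheximide as they are broken open on ice. They could make NPRL2 throughout starvation and refeeding, and the phosphorylation was established before the drug arrived. You also raised amino acids by supplying them directly. The usual reading therefore holds, and you can proceed as follows.

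1. Run equal amounts of protein from refed and mock-treated dishes on the same gel.
2. Detect phospho-T389 and total S6K, keeping both signals within the linear range.
3. Subtract the background and divide the phospho signal by the total signal for each sample.
4. Compare the refed ratio with the mock ratio from the same experiment. If the starved band is barely above background, show the ratios themselves, since a fold change would be unreliable.
5. Repeat with independent cultures and plot every replicate. Keep the 50-minute starvation and 10-minute stimulation, and use a warm, pH-neutral mixture that restores normal medium concentrations, including glutamine.

The comparison that matters most is with your mock-treated starved dishes, since they share the serum, glucose, handling and lysis buffer of the refed ones. You have no need for an NPRL2 time course. Describe a reproducible increase as mTORC1 activation in response to amino acid add-back, and list cycloheximide with the other buffer ingredients in your methods.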